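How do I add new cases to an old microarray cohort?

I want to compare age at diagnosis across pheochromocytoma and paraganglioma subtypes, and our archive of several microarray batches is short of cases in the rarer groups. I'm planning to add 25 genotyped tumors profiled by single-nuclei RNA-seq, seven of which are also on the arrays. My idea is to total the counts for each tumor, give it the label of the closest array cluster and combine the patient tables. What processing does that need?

Your age comparison depends on the labels, so first settle which nuclei go into the totals. A total over everything generally lands with the same tumor's bulk profile. Sometimes, though, stromal and immune counts drag it elsewhere, and totaling just the neoplastic nuclei repairs the match, even against whole-tissue data. Not every lab sees the same outcome, so use your seven overlapping tumors as a test.

Start by calling neoplastic nuclei from markers and confirming them with inferred copy number. Make two matrices of per-tumor totals, one with all nuclei and one with neoplastic nuclei only. Quantile-normalize each to the archive's target distribution.

Next, deal with platform. Model every archive gene on batch and driver genotype, setting the weight to zero for ungenotyped samples and those in the cluster with adrenal cortex admixture. Separately in each new matrix, compute mean(expression − reference coefficient for that sample's genotype) for every gene and subtract it.

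Select archive genes that have no missing values and whose coefficient of variation exceeds the median by more than 3 median absolute deviations. If a new profile lacks one, impute the average from its 15 closest arrays by cosine distance.

Mean-center, and build the archive embedding in uwot with n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine" and nn_method = "annoy", saving the model with ret_model = TRUE. Pass both matrices through umap_transform and take provisional labels from the surrounding arrays.

Now ask which matrix better reproduces the seven shared tumors' array results, in both label and correlation. Use that one for the other eighteen, or either if there is no difference. Then combine the patient tables, counting the shared cases once, and compare ages.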